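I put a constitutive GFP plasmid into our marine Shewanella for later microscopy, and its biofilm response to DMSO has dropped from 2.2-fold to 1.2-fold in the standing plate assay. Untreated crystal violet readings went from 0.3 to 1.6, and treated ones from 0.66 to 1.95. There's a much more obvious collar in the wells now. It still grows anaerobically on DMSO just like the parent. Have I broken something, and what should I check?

You probably haven't broken the DMSO response. More likely the collar is masking it. In Shewanella, DMSO can promote attachment mainly on the oxygen-poor bottom, while even an empty vector can thicken the air-liquid ring, and dissolving both together pulls the ratio toward one. Your numbers and normal anaerobic growth fit this: DMSO added 0.36 before and adds 0.35 now, but the baseline rose by about 1.3. Readings near 2 may be compressed, though, so dilute the dissolved stain fivefold and reread it.

First, photograph stained, dried wells from the side and below, scoring ring and bottom separately. For numbers, try covering just the bottom with 30% acetic acid (50 µL in a flat 96-well plate) for 15 minutes without shaking, remove it, then dissolve the ring in 250 µL. Read equal volumes and multiply each blank-corrected value by its dilution and extraction volume. This split is unvalidated, so check that the bottom clears, the ring survives and the amounts sum to parallel whole-well extractions. Otherwise, quantify the bottom by imaging. Report absolute differences alongside fold changes.

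The collar's cause is less certain. If you added antibiotic to maintain the plasmid, it may stimulate attachment even in resistant cells. Other candidates are the burden of the plasmid or GFP expression, or a sticky spontaneous variant picked while making the strain. If you used conjugation, also streak it out to exclude leftover donor.

One plate should separate these. Compare the plasmid-free parent, your current clone, two or three independent GFP clones and an empty-vector strain, all with and without DMSO. Run the plasmid strains with and without antibiotic, match the inocula and read OD600 before washing. If the collar disappears without antibiotic, select only in the preculture, wash the cells and check plasmid retention at the endpoint by plating. If only your original clone is sticky, replace it. If all GFP clones are sticky but the empty vector isn't, use a weaker promoter. If the empty vector does it too, change the backbone or use a single-copy chromosomal insertion, such as mini-Tn7.

An anaerobic plate, with another acceptor such as fumarate supporting growth in both conditions, would show whether the extra biofilm depends on oxygen.

For microscopy, I'd use a clone that matches the parent's baseline, or simply stain the parent with SYTO 9. Staining may be the better choice anyway, because GFP needs oxygen to mature and can underreport the very cells that are respiring DMSO.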